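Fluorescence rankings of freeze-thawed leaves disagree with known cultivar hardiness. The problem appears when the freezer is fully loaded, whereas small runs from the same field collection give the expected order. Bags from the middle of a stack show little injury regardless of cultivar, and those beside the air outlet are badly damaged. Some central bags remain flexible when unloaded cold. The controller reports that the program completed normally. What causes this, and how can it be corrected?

The full load is almost certainly freezing unevenly. Stacked bags block airflow and insulate one another, so the center lags while bags at the outlet get the coldest air. The controller only knows the temperature at its own sensor. The flexible bags probably never froze, either because they stayed too warm or because they supercooled, and unfrozen leaves escape injury whatever their hardiness.

To tell these apart, run a full load of spare leaves with fine thermocouples inside bags at the center, edges and outlet. Freezing shows as a brief temperature rise or plateau. A center that lags or misses the minimum points to loading, while one that reaches temperature without that signal points to supercooling. You may have both, so I would make these changes together:

- Put bags in a single layer on wire racks, with 2 to 3 cm between them, and baffle the outlet. A circulating fan and aluminum plates under the bags help even out temperatures.
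- Use the same small amount of leaf and moisture in each bag, and press out the air.
- Equilibrate at about −2 °C, add a little crushed ice in contact with the leaves, and hold for 1 to 2 hours. Confirm that the central bags have frozen before continuing.
- Cool at about 2 °C per hour, and time your usual hold from when the slowest bag reaches the target. Thaw slowly at 2 to 4 °C, still spread out.
- Spread each cultivar's replicates across positions, with hardy and tender checks on every shelf.

Before using valuable material, confirm that a full load stays within about 0.5 °C across positions and ranks the checks correctly. If it cannot, return to small runs linked by common checks, or use a circulating glycol bath.

Repeat the affected runs, since no statistical correction can recover a ranking from leaves that never froze.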